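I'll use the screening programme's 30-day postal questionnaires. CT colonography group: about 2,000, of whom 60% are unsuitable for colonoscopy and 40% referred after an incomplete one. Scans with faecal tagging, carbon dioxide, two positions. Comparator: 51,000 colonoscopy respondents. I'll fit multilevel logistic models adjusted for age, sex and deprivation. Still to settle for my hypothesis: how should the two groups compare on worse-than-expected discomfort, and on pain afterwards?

I expect worse-than-expected discomfort to be modestly more common after CT colonography, by a few percentage points as a rough guess, and pain afterwards to be about equally common. Most people in both groups should report neither.

The discomfort question measures experience against expectation. Colonoscopy patients anticipate an invasive test and usually receive sedation or analgesia, which softens the sensation and its recall. Colonography sounds like a simple scan, but involves a rectal tube, distension of the colon and turning over while inflated, all fully awake. That leaves more room for an unpleasant surprise.

Pain afterwards comes mainly from retained gas and cramping. Both tests distend the bowel, carbon dioxide is absorbed quickly, and the colonoscopy drugs wear off within hours, so there is little reason to predict a large gap.

Could pooling the two referral routes distort this? About 800 of the colonography patients have had an incomplete colonoscopy. Since they make up 40% of the group, a five-point difference between them and the direct referrals would move the pooled figure by only two points. Creating or erasing a five-point gap would take a difference of about twelve points between routes. That seems unlikely, because both undergo the same unsedated distension, and the earlier experience cuts both ways: some will be braced for discomfort, while others will have been promised an easier test. Those scanned the same day may carry over some soreness, but they are only part of that 40%. Both routes also belong to the population that actually receives colonography in this programme, so I'll keep them pooled.

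The hypothesis for the tests as delivered is therefore an adjusted odds ratio modestly above 1 for unexpected discomfort with colonography, and near 1 for subsequent pain.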